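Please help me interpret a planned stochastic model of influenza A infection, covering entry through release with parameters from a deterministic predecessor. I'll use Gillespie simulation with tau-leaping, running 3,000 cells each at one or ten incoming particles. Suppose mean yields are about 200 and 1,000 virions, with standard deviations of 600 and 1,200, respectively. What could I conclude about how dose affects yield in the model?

With standard deviations this large, I first check whether 3,000 runs pin down the means. The standard errors are about 11 and 22 virions, so the difference of 800 has a standard error of about 25. The distributions are evidently skewed, but sampling error would have to be around thirty times that size to explain the gap. A different set of trajectories will not change the conclusion.

I also consider whether tau-leaping distorts early events, when molecule counts are small and extinction is possible. A standard implementation handles those reactions with exact Gillespie steps, so I would not expect a bias anywhere near fivefold.

The means include any cells that produce nothing. A higher mean could therefore reflect more cells becoming productive, greater output from productive cells, or both. The summary figures cannot separate these, although the simulated trajectories can.

I would conclude that, in this model at the simulated endpoint, ten times the input gives about five times the mean yield, with a rough 95% interval of 4.4 to 5.6 times. The gain is less than proportional, since yield per incoming particle falls from 200 to 100. Absolute spread doubles, but relative variability falls, with the coefficient of variation dropping from 3 to 1.2. That is consistent with multiple incoming genomes buffering random early failures. I would report the nonproductive fraction and the yield among productive cells alongside the means, keeping in mind that two doses do not define the full dose-response curve.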